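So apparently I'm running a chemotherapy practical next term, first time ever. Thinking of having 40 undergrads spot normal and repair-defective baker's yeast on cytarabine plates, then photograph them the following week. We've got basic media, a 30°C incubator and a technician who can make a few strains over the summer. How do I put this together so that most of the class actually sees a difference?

The key is to change either the drug or the yeast, because ordinary baker's yeast activates cytarabine so poorly that even repair mutants may look unaffected. For a first run, I'd use hydroxyurea, which is also a cancer drug that blocks DNA synthesis and works on unmodified strains. Compare wild-type BY4741 with its rad52 deletion, which is defective in recombination, on YPD containing 0, 25, 50 and 100 mM.

If it has to be cytarabine, ask your technician to integrate one construct carrying the human kinases DCK and ADK into both strains, supplying the missing phosphorylation. Here I'd use W303 and a Pol δ proofreading mutant such as pol3-D520V, which struggles to remove the drug from DNA. Native uptake suffices on defined agar lacking thiamine, adenine, uracil and leucine, so order thiamine-free nitrogen base and make the strains Ade+, Ura+ and Leu+. Pilot 0, 10, 30, 100, 300 and 1,000 µM, adding the transporter hENT1 only if sensitivity stays weak despite kinase expression. Including kinase-free versions makes a nice lesson in drug resistance, and I'd keep a hydroxyurea plate with the BY4741 pair as insurance.

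Either way, rehearse over the summer using the exact class timetable, and choose two doses at which wild type grows well and the mutant clearly fails. Twenty pairs, each with those two plates and a drug-free control, need 60 plates, so pour 75. Add the drug once the agar has cooled to about 55°C, pour within a few days of the class, and dry the surfaces well so that spots don't run.

On the day, hand out fresh cultures already adjusted to OD600 0.5. Students make four tenfold dilutions and spot 5 µl of all five suspensions over a printed grid, with both strains on every plate. Have them mix before each transfer, since yeast settles quickly, and let the spots dry before moving the plates. The technician should handle the drug powders and stocks, while students wear gloves and follow local cytotoxic waste rules. Cover pregnancy in your risk assessment.

Incubate at 30°C for two to three days (up to five on defined agar), then refrigerate until the next session, because a full week of growth lets sensitive strains catch up. The rad52 mutant grows a little slowly anyway, so have students judge it against its drug-free control. Keep a few technician-spotted sets for anyone whose plates fail.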